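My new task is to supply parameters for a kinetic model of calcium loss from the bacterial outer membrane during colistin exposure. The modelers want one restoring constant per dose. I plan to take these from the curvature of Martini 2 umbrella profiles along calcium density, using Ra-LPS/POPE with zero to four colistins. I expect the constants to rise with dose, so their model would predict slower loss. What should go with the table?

I need evidence that the membranes were still moving. Martini 2 freezes this patch as calcium leaves, and colistin brings that on at milder depletion. That probably explains rising constants, and their model would inherit the trend. Atomistic simulations, with different resolution and parameters, soften slightly with one colistin.

I'll compare every window's lipid A phosphate fluctuations with the unbiased, peptide-free value, then look for sharp water-density spots in fitted or sluggish windows. Comparisons involving frozen windows get marked as confounded. I won't release a dose trend until another force field confirms its direction.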